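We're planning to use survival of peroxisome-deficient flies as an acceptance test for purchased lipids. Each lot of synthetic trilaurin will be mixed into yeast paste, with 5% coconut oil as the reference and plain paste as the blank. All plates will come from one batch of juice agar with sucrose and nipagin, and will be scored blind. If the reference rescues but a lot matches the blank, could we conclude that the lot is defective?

Your test relies on a reference of one composition to vouch for a sample of another. A working reference shows that the assay can respond to that material. It can't show that the assay's fixed ingredients are equally harmless in combination with everything else, particularly if one of them burdens the process being measured.

The ingredient I'd question is nipagin. It can be toxic to mitochondria, and your flies start with damaged ones. A synthetic preparation may add just enough stress to wipe out its own benefit. That account is plausible but untested, and the masking is known from only one mutant. The danger is that you would return good material, lot after lot.

You couldn't condemn it on that result, since nipagin can make active trilaurin look inert while leaving coconut oil effective. Before setting acceptance limits, run blank, reference and sample on fresh agar both with and without nipagin, using five or more plates of 25 first-instar larvae each. Put healthy larvae on all six diets to reveal adverse effects, and record any microbial growth. Question the lot's purity if it still can't beat the blank on preservative-free agar.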